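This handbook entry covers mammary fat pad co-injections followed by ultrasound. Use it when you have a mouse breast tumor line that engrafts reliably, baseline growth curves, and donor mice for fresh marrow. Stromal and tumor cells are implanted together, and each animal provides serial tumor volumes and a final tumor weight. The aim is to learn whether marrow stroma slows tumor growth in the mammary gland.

1. Deplete flushed marrow of CD45-positive cells and use it fresh. Further purification and expansion are unnecessary at this stage.

2. Make one stromal cell per ten tumor cells the primary comparison, for example 10⁵ with 10⁶. This choice matters most. A generous dose can conceal suppression, which may be clear at 0.1, slight at 1, and absent at 2. The reason is unproven.

3. Hold tumor cell number constant and compare ratios of 0, 0.1, 1, and 2, with about twelve mice each. Consider 0.03, since the optimum could be lower. Weigh tumors at about two weeks, within humane limits, and confirm the best ratio independently.

4. After a null result at 1 or above, try 0.1 before any other change. Remove stroma to get there, because removing tumor cells raises the ratio. Poor stromal persistence is no reason to add more, as the cells appear to act early.

5. Test equal numbers of CD45-positive cells or tumor-derived fibroblasts. These should not suppress growth, so they check specificity.

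6. Fractionate only at a working dose, so that a negative fraction is interpretable. Expect activity in CD31-negative cells, particularly those lacking CD105, and none in CD31-positive cells.

7. Measure Ly6G-positive cells in tumors, since suppression appears to need them but not T cells. Compare depletion with isotype treatment both with and without stroma, because depletion itself can shrink tumors.

8. Report negative results with their doses. Titrate again for cultured cells, other stromal sources, or other lines, and draw no conclusions about established tumors.

The low dose can work in the mammary gland, but the full dose pattern rests on one laboratory's melanoma work, which leaves ratio and absolute number unresolved. Other laboratories report mixed results, so use step 3 to verify it in your model.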